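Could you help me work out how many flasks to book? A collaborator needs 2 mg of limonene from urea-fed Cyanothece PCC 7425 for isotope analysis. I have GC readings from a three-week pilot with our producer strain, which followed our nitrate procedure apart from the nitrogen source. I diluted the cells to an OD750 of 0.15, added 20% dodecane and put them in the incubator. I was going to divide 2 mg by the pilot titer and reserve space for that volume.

Hold the booking, because your pilot probably understates what each litre can deliver. This strain tolerates dodecane well on nitrate, but dilute urea cultures are inhibited by it. The production lost through that poor start outweighs the small amount you are likely to trap in the first days. Get a new titer with the solvent added three days later.

1. Make nitrogen-free BG-11 containing 3.8 mM sodium carbonate, 9.5 mM sodium bicarbonate and 2.9 mM calcium chloride.
2. Give the cells two washes in nitrate-free medium, then start them at an OD750 of 0.15 on 1 mM urea. Use 30°C and about 19 µmol photons/m²/s.
3. Set up three treatments in triplicate: 20% dodecane from the start, 20% dodecane from 72 hours, and no dodecane. Leave the overlays on until harvest. Repeat the set on nitrate, replacing every 1 mM urea with 2 mM nitrate.
4. Top up with 1 mM urea roughly every fourth day. Avoid single doses over 2 mM, which cut healthy growth short, and look out for yellowing after 7–10 days.
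5. Divide growth under dodecane by growth without it in the same medium. This separates solvent damage from slow growth on urea. If the delayed flasks still lag, test a longer wait or a heavier inoculum.
6. Multiply the overlay's limonene concentration by its remaining volume, add the limonene withdrawn in earlier samples, and divide by the culture volume. Select the schedule on this titer, as per-cell figures can flatter a stunted culture.
7. Divide 2 mg by that titer in mg/L to get the litres required, and allow extra for recovery losses.

Expect to need several litres regardless, since urea gives at most about half the usual nitrate yield of 0.6–1.0 mg/L. The 72-hour wait has limited support and has not been optimized, so base the booking on your own measurement.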